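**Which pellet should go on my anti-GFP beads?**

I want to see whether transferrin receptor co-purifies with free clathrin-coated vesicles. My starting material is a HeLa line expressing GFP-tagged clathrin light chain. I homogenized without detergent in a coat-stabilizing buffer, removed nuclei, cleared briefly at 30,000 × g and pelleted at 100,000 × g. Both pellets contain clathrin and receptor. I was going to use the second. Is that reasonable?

Yes, use the 100,000 × g pellet.

The clearing spin becomes a trap when you are following pathogen effectors into the endocytic compartments of infected leaves. Plant vesicles lose their coats gradually and still carry clathrin at the early endosome. That is probably why clathrin bait recovers effectors mainly from the 30,000 × g pellet in that material.

You are working with HeLa cells, where vesicles uncoat rapidly after budding. The free coated vesicles you want are small, so the conventional high-speed fraction suits them. Receptor and clathrin in your first pellet are unsurprising, since it includes plasma membrane fragments and endosomes, and they give you no reason to switch.

Resuspend the final pellet gently in your detergent-free buffer, save some input, bind the rest to the beads and wash. Blot the eluate for GFP and receptor. Run untagged cells in parallel to measure background binding, and probe an endoplasmic reticulum marker for carryover. Receptor enriched above that background supports association with the coated vesicles.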